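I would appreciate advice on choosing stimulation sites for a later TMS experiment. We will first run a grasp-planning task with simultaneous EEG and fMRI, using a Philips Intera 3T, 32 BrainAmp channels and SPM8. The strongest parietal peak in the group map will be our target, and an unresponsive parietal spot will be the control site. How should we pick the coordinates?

Your control site could be active cortex that SPM never tested. With this equipment, left parietal cortex can appear so dark that it is masked out, which could also hide your best target. Before choosing, compare individual and group masks with the anatomy and mean images. Recover usable excluded cortex by multiplying each participant's normalised, smoothed volumes by G / M, the grand mean image over their own mean, guarding against near-zero M. This is one workable option, with no demonstrated advantage over changing the mask. Refit, recheck coverage, and choose both sites from tested cortex with usable signal.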